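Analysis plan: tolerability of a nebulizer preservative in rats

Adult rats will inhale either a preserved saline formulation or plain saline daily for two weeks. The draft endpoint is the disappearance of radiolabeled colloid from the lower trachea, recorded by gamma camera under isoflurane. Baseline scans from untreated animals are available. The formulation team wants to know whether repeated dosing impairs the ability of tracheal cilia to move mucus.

The rats would be breathing during the scans, so expiratory airflow could move tracer across damaged epithelium and make the preservative look harmless. In mice, breathing can sustain roughly four fifths of normal clearance with immotile cilia. That contribution grows as cilia fail, so it cannot be removed as a fixed offset. Our primary endpoint will therefore be clearance immediately after euthanasia.

**Validation.** The approach rests mainly on mouse work, and evidence across laboratories is mixed. A pilot will check that healthy rats retain most clearance after death and that rats stripped of ciliated cells retain almost none. It will also test the mouse tracer amounts below and supply the variance for sample size.

**Measurement and analysis.**

1. Euthanize each rat by ketamine/xylazine overdose, leaving the airways intact. Confirm death and proceed at once, with matched timing across groups.
2. Maintain the body horizontally at 37°C.
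3. Insert subcutaneous radioactive alignment markers.
4. Slowly deposit about 150 nL of technetium-99m sulfur colloid, about 10 µCi, near the bifurcation.
5. Begin acquisition within about 30 seconds and continue for 15 minutes, with the stomach outside the field.
6. Compute percent cleared as 100 × (1 − remaining counts/initial counts).
7. Fit the initial slope, provisionally over five minutes, confirming the window from saline curves.
8. Report 100 × preservative slope/saline slope, with both groups euthanized.

Unexpectedly slow saline animals will prompt a review of temperature, delay and cannula trauma.

**Secondary endpoint.** If total clearance is needed, we will image a separate breathing cohort with uniform anesthetic and posture, recording each animal's respiratory rate.

**Interpretation.** Conclusions will cover small liquid deposits in proximal airways. We will not assume that a partial reduction is proportional to ciliary damage, or extend it to distal airways or people.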